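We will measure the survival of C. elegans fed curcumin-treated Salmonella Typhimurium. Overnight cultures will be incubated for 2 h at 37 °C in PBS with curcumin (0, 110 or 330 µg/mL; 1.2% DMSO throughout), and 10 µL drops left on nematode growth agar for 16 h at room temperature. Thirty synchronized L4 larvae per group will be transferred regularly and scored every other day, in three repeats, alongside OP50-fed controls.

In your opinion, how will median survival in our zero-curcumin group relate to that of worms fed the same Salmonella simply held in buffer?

Survival here reflects the live Salmonella the worms eat, how well those bacteria colonize the gut, and anything on the plate that acts directly on the animals. Your zero-curcumin group differs from bacteria held in buffer only by the DMSO, so the solvent would have to change one of those things enough to move the median by roughly a scoring interval.

It could act on the bacteria, since DMSO affects membranes and gene expression at sufficient concentrations. However, 1.2% for two hours is well below the levels that substantially inhibit Salmonella. The cells then spend 16 hours on agar, where the solvent diffuses away and they grow into a lawn. The worms mostly eat descendants of the treated cells, so a small loss of viability or a temporary change in expression should have largely disappeared.

It could also carry over to the worms, whose lifespan can respond to sustained DMSO exposure at some tenths of a percent and above. Even without washing, though, a 10 µL drop contains only 0.12 µL of DMSO. Spread through roughly 10 mL of agar, that is about 0.001%, hundreds of times lower, and the 16 hours allow the initially concentrated spot to disperse. A smaller plate or a few extra drops would not close that gap. If DMSO did nothing at all, you would see overlapping curves, with medians occasionally a scoring interval apart because you have thirty worms and check every other day.

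That is what I expect. Median survival in your zero-curcumin group should be essentially the same as with Salmonella held in buffer for the same time and at the same temperature, and both will probably be several days shorter than on OP50. Your vehicle group is a sound baseline for judging curcumin.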